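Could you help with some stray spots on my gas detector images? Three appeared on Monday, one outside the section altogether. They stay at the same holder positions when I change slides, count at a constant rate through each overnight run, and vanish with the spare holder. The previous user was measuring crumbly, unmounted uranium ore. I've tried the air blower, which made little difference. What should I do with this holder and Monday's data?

The holder is almost certainly contaminated with uranium ore crumbs. Take it out of use and carry on with the spare. Stop using the blower too, since it can spread radioactive dust into the air or detector.

1. Bag and label the holder, and tell your radiation safety officer and the previous user. Have the bench, blower, loading area and any slides used in it checked with a pancake or alpha probe and wipes. Tiny grains may escape a handheld meter.

2. With the officer's agreement, clean it over a lined tray, wearing gloves. Use the image to locate the three spots under a magnifier, remembering that it may be mirrored. Lift grains with adhesive tape, then use swabs dampened with mild detergent, especially in recesses and screw holes. Treat the tape and swabs as radioactive waste.

3. Wipe with deionized water, then isopropanol if the manufacturer allows it. Keep away from any detector mesh and dry thoroughly, since moisture encourages discharges.

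4. Run it overnight with a clean blank slide. Return it to use if all three positions are at background and no new spots have appeared.

If a spot moves or weakens, clean again. If it stays unchanged, the grain is probably embedded, so replace that part or retire the holder. Discharge from a burr or ordinary dust is much less likely, as it usually comes in bursts or fades during a run, whereas your spots count steadily.

Monday's data should be largely usable. Keep the raw file, mask the three positions with a margin covering their halos, and exclude those pixels from both counts and measured area. Make sure the spot outside the section wasn't in your background region. Masking is safer than subtraction because a slide may shield the contamination differently from run to run. Apply the same mask to every run since the ore was measured, and repeat a section in the spare holder only if a spot overlaps something you need.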